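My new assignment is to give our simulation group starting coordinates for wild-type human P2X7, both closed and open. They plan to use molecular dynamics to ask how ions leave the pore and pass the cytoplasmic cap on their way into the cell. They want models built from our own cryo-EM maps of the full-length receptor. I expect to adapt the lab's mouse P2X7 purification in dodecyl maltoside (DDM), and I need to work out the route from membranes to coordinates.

Their answer will depend on the atoms just below the pore, and that is where a human map may let me down. Prepared at low cholesteryl hemisuccinate (CHS), human P2X7 can show good extracellular and transmembrane domains with little density for the cap, C-cys anchor or ballast. Experience with mouse or rat wouldn't warn me of this. Omitting the cap would create an artificial exit, and borrowing it from a rodent model would mean that the paths they calculate rest on borrowed geometry.

So the extraction is my main decision. Using 40 mM DDM with about 17 mM CHS Tris salt gives human maps with the cytoplasmic domain in both states I need. I can't say that the mouse level of 8 mM would fail, but I have a working human recipe to start from.

First, I'll homogenize the membranes in Tris-buffered saline with 15% glycerol.

Second, I'll solubilize at final concentrations of about 20.4 mg/mL DDM and 10.3 mg/mL CHS Tris salt. I have to prepare this specially, since a 5:1 premix would supply less than half that CHS.

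Third, I'll affinity purify in Tris-buffered saline at pH 8.0 with 5% glycerol, 1 mM DDM and 0.2 mM CHS, just as for mouse.

Fourth, I'll run size exclusion in 20 mM HEPES at pH 7.0, 100 mM NaCl and 0.5 mM DDM, with no CHS, and freeze grids with and without ATP.

Fifth, I'll inspect the cytoplasmic density before building. If it's faint, I'll run focused 3D classification there and look for proteolysis on a gel. I won't reject the open map for lacking bound CHS, since that state shows none even with its cytoplasmic domain present.

I'll hand over coordinates once the cap is supported by density in each state. The first job is to make up the 17 mM extraction.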